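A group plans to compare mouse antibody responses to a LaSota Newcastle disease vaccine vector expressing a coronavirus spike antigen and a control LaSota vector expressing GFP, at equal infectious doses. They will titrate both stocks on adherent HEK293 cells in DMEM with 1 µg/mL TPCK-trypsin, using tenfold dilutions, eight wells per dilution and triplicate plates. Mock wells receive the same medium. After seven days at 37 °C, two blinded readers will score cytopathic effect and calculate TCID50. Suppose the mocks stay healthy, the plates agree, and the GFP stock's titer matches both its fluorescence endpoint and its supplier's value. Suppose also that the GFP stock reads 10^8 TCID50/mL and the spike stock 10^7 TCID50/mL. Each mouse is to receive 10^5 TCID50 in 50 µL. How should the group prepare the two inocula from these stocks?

A dose of 10^5 TCID50 in 50 µL requires 2 × 10^6 TCID50/mL, so the readings imply a fiftyfold dilution of the GFP stock and a fivefold dilution of the spike stock. Those dilutions give equal infectious doses only if the assay detects both viruses equally well.

Healthy mocks rule out trypsin damage or ageing monolayers being scored as infection. Blinded readers and agreeing plates make scoring noise an unlikely source of a tenfold gap. The GFP titer is especially secure, since fluorescence and the supplier both confirm it. None of these checks, however, shows that a well infected with the spike vector reliably looks damaged.

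At the endpoint, a well receives roughly one infectious particle, which must spread through many rounds before a reader sees anything. LaSota is only mildly cytopathic and needs trypsin to activate its fusion protein, while trypsin loses activity over days at 37 °C. A spike gene is about five times the length of GFP, and its product competes with the viral glycoproteins for processing. The spike vector could therefore spread more slowly and leave infected wells looking healthy at day seven. It would do so on every plate, preserving their agreement.

The same burden could also have lowered the stock's true yield, and cytopathic effect cannot separate these explanations. If the spike stock actually holds 10^8 infectious units per mL, a fivefold dilution would give each mouse ten times the control dose. Stronger antibody responses could then be credited to the insert when they came from extra virus. An undercount is plausible rather than established, but testing it costs far less than repeating the immunization.

The group should first titrate both stocks side by side, scoring wells by immunostaining for NDV nucleoprotein, which reveals infection without requiring damage. Each stock should then be diluted in the same cold diluent to 2 × 10^6 TCID50/mL using that titer. The fiftyfold GFP dilution will probably stand, while the fivefold spike dilution should be used only if staining confirms it.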